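Dear student,

A cell sorter is supposed to put one white blood cell in each well for sequencing. It checks for a nucleus, however, and red cells have none, so they probably slip in alongside. The well passes as one cell while carrying haemoglobin transcripts from its passengers.

Something similar troubles people counting yeast that lack a wall-cutting enzyme. In rich broth the daughters stay attached, and each cluster makes one colony. Growing them on a poor agar lets them separate, for unknown reasons. In both cases several things are recorded as one, which gets the credit for all their contents.

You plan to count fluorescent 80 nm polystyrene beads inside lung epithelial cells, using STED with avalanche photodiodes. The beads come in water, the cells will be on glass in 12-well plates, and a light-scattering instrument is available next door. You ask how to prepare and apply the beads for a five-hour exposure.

Your spot corresponds to the well or the colony. If beads gather, you will see too few spots, each too bright, and underrate uptake. Silica shows how bad this can get. It can look perfectly dispersed in serum-free medium by light scattering, then form micrometre-sized agglomerates on cells, saturating the photodiodes and leaving nothing that software can divide. I can only suspect this of polystyrene. But whereas the sequencer can allow for stray transcripts afterwards, you couldn't rescue such an image, so follow the yeast workers and stop the groups from forming.

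Serum does that for silica, probably by covering it with protein. Dilute your beads freshly into medium with 10% fetal bovine serum, borrowing the silica starting dose of 9 × 10¹⁰ per mL. Add 1 mL per well, incubate at 37 °C, wash twice and fix. Let a trial coverslip decide whether the beads are dispersed, and if you find lumps on the membranes, try a lower dose before collecting any counts.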